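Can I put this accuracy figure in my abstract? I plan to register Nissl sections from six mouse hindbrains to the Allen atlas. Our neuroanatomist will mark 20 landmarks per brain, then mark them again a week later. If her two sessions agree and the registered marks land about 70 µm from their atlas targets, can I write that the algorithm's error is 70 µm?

Call it combined annotator and algorithm error. When hindbrain sections simulated from that atlas are accurately registered, the expert can be about four times further off than the algorithm, so the score mostly measures the expert. Real tissue may behave similarly, and two agreeing sessions cannot expose a consistent bias.

Reslice and distort the atlas, saving every transform. Have her mark that stack blind, and register it too. Measure her error and the algorithm's against the true mapping. Publish both beside the combined figure, noting that simulation probably flatters the algorithm.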